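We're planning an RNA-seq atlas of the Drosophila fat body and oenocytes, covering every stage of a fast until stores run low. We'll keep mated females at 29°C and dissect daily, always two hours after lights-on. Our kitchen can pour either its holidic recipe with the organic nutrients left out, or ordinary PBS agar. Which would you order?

Circadian variation often muddles expression time courses, but your fixed dissection hour takes care of that. What matters more is that your series ends when the animals die. A medium meant to withhold energy can differ from food in other ways too, and if it cuts life short, the last available sample passes for the last stage of the process.

Phosphate-buffered saline (PBS) is mostly sodium chloride, with no trace metals, and females on it can die days before their reserves require. On the holidic mineral base, the longest-lived reach about ten days at 29°C. The evidence is narrow, and nobody knows whether minerals, pH or salt load is responsible. Those extra days matter, though. For roughly three days the fat body loses lipid while oenocytes gain it. Later the oenocyte droplets decline, and after about day five small droplets appear in the neighbouring fat body. A PBS atlas could look complete and omit that whole reversal.

Order the holidic base: 2% agar with the usual salts, trace metals and buffer, and no sugars, amino acids, lipids, nucleic acid precursors or vitamins. Keep 15 females per vial at 65% humidity and transfer them every second day. Before paying for libraries, run a survival pilot against PBS agar, water agar and pH-matched base without acetic acid, since the acid supplies about 10 kcal/L. Then use that curve to set up enough vials for dissections through at least day seven.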